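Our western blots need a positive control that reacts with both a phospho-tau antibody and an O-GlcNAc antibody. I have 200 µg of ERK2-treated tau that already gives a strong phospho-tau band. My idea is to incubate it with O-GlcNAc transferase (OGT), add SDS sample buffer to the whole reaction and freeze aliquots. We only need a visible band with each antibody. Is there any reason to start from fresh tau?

Go ahead with the phosphorylated stock you have. Starting from unmodified tau matters when a preparation relies on C8 chromatography to raise its O-GlcNAc occupancy. Phosphorylation removes that enrichment, so in those cases the sugar is added and the rich fractions are collected before the kinase step.

Your whole reaction goes into sample buffer, and a detectable band is sufficient. You have no enrichment step to lose. Heavy prior phosphorylation should even help a little, increasing sugar incorporation by something like 40%.

Exchange the tau into OGT buffer at pH 7.6, keeping it as concentrated as is practical. Add OGT to 10 µM and UDP-GlcNAc to 10 mM, and leave it at 31°C for three days. Incubate a small portion without UDP-GlcNAc as a negative control, then stop both with sample buffer.

Blot a short dilution series with each antibody. The O-GlcNAc signal at tau's position should depend on UDP-GlcNAc, while the phospho-tau signal should appear in both samples. Choose a loading that gives clear bands and freeze the remainder in single-use portions.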